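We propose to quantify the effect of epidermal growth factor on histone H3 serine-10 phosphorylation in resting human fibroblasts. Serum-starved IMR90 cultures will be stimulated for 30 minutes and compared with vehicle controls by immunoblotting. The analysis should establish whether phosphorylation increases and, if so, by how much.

Serine 10 directly adjoins lysine 9, and in these cells the detectable increase at this time falls on tails dimethylated at that lysine. At least one conventional H3S10ph antibody cannot bind them and so shows no change. Because laboratories' results are mixed, we will test our cultures by probing identical replicate control and stimulated lysates with conventional and peptide-validated H3K9me2S10ph antibodies. Each signal will be normalized to loading and its own vehicle mean. An increase confined to the dual mark will be recorded as a response that the conventional probe fails to detect.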